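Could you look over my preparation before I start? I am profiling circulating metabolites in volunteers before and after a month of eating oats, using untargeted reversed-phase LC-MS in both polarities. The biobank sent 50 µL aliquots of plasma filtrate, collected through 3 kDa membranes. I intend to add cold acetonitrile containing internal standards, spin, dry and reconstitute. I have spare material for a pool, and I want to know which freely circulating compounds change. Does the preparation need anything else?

Most people would start with plain cold acetonitrile, and here that is the right choice.

With whole serum or plasma, I would bring the sample to 1% (v/v) formic acid before adding solvent. That can raise signal in both polarities and improve precision, mainly in positive mode, probably by freeing metabolites that would otherwise precipitate with carrier proteins. Your material has passed through a 3 kDa membrane, however. Albumin and its cargo stayed behind, so acid has no carriers to act on. What remains is the free fraction you want to measure.

Go ahead as you intended. Add 200 µL of cold acetonitrile with standards to each aliquot, vortex for 30 seconds and chill for 30 minutes. Spin at 16,000 × g for 15 minutes at 4 °C, expecting little or no pellet. Dry the supernatant and reconstitute it in a fixed volume of starting mobile phase.

Process blanks and pooled controls alongside, randomize the injection order and check feature variation in the pool. Report the results as changes in unbound metabolites.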